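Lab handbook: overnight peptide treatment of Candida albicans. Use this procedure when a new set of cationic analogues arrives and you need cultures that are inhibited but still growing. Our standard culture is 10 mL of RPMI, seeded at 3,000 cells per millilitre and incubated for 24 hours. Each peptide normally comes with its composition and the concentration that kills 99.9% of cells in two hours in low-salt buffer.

1. Treat every analogue separately. A blanket tenfold increase can stop growth, because even close relatives differ greatly in salt tolerance.
2. Test killing in phosphate-buffered saline. Retained activity indicates tolerance. Hydrophobicity and several aromatic residues are only clues, and buffer potency cannot tell you.
3. Measure the concentration reducing XTT signal by 90%, using twofold dilutions from 0.4 to 100 μM in our standard conditions. Begin at a quarter to half of it, adjusting to leave enough biomass.
4. Without a pilot, give a likely tolerant peptide a quarter to half of its buffer killing concentration. Going lower is deliberate, since fewer cells, longer exposure and an easier endpoint can cancel its salt penalty. Give a sensitive peptide 8 to 15 times its buffer value, since full inhibition may take about thirtyfold.
5. Always include a dilution plate, because those estimates have little evidence behind them. Accept cultures showing substantial growth, below controls, with mostly intact membranes.
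6. Titrate afresh for dense cultures, biofilms or plasma, where much more peptide may be needed or activity may vanish.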